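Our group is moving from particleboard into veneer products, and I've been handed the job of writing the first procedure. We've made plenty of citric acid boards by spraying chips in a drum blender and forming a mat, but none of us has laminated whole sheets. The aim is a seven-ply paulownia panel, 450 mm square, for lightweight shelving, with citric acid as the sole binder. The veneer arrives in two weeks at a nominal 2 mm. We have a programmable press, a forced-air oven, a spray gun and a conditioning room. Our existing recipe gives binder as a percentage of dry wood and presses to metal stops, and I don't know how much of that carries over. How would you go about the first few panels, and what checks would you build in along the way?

Keep your curing chemistry, but specify binder per glue-line area and press to a set pressure. Stops can take the load off the veneers before they're in close contact.

Start with 67 g/m² of solid acid per glue line. For your panel, that's about 27 g of 50% solution per line, checked by weighing. Spray and mark only the upper faces of the lower six sheets, so each joint has one bare face. Coating both can cause delamination in poplar, possibly because the extra acid hinders contact. Dry at 60 to 80 °C to roughly 5% moisture, then stack marks upward with alternating grain, balanced about the core.

Press at 180 °C and 0.8 MPa (about 160 kN), as paulownia crushes easily. Put a thermocouple in a central glue line and allow ten minutes after it reaches 170 °C, probably 20 to 25 minutes altogether. Release over a minute or two, cool under a flat weight and condition for a week.

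Make small three-ply trials first, at 67, 100 and 130 g/m², plus one with 67 split between the faces, since cross-laid paulownia may behave differently. Then make three full panels the best way. Record veneer thickness, moisture and thickness loss, then test shear (aiming for 1 N/mm²), wood failure and soak delamination at the centre and edges. Load a trial shelf for a month too, because sag will probably limit the design.

If thickness loss much exceeds 10%, lower the pressure, provided shear holds up. Blisters call for drier veneer, and soak failures for longer pressing.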